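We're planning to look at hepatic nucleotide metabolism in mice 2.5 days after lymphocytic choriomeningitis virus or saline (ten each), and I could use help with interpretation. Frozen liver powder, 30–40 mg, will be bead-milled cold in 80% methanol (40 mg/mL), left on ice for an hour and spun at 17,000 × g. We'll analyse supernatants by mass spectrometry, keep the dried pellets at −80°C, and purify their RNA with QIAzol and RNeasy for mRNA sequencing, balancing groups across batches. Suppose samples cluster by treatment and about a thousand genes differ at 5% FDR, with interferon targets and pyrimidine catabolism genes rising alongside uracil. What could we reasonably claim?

QIAzol and RNeasy normally start from fresh or frozen tissue, relying on the RNA being intact, present and accessible to lysis. Your pellets should meet those conditions. Liver is rich in RNases, but cold 80% methanol suppresses their activity and precipitates long RNA with the protein, while dry storage at −80°C preserves it. Dried pellets do need thorough homogenisation directly in QIAzol.

To create your result, any transcript loss would have to differ by treatment and selectively mimic an interferon response. That is implausible with identical handling and balanced batches, and routine RNA integrity and coverage checks would expose substantial damage. Uracil formation during extraction is also unlikely to explain the difference, since releasing it from RNA takes several enzymatic steps that cold methanol inhibits.

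You could reasonably claim that, at 2.5 days, infection substantially changes the liver transcriptome, inducing interferon targets and pyrimidine catabolism genes alongside increased uracil. Measuring both from the same tissue aliquot strengthens the evidence for altered hepatic pyrimidine metabolism. Describe this as a whole-liver response consistent with increased catabolism. Demonstrating greater flux would require tracing, and attributing it to interferon would require blocking that pathway.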